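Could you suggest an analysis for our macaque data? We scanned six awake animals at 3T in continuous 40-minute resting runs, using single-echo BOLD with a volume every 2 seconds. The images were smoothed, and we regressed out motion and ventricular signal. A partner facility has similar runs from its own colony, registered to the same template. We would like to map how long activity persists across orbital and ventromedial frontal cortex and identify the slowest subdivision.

Before ranking subdivisions, find out how much of your map follows signal quality. You might expect weak signal near air spaces to add white noise and shorten autocorrelation. In smoothed human 3T data, the poorest voxels can instead look slowest, possibly because smoothing removes thermal noise while leaving slow fluctuations from breathing, movement and drift. Labs disagree about this, and macaque anatomy differs, so test it in your animals.

1. Calculate temporal signal-to-noise ratio (tSNR) for every voxel as its temporal mean over its standard deviation. Take the mean before denoising removes it.
2. Calculate autocorrelations to about 100 seconds, going further if they are still falling. Summarize subdivisions by the median across voxels.
3. Fit A(t) = a·exp(−bt) + c. The time to reach 0.1 is ln[a/(0.1 − c)]/b. Flag fits with c ≥ 0.1, which never get there, and try other thresholds.
4. Plot decay time against tSNR. A downward slope warns that your slowest subdivision may just be the worst imaged. Regress decay time on tSNR separately for each facility and keep the residuals.
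5. Correlate your residual map with your partner's. This step and the previous one matter most, because a subdivision is a credible candidate only if it stays slow in both adjusted maps.
6. Compare it with a well-imaged sensory area in the same animals, then repeat with voxels matched on tSNR.
7. Rerun with different smoothing and high-pass filtering. The slope could reverse in unsmoothed data dominated by thermal noise. Filtering may weaken it, but also removes slow neural activity.

Base your conclusions on the ordering, since values in seconds can change about twofold between acquisitions. Even if the facilities agree, a neural origin remains unproven, because both colonies share the anatomy that produces artifacts.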